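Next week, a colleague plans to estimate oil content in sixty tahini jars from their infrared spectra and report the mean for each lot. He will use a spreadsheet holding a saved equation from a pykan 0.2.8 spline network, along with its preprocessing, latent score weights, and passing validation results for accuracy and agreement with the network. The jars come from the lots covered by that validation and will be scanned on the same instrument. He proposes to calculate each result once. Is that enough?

A hurried review would send this plan back for dozens of training runs, and it would be mistaken. The worry behind that request applies when an equation is being made. Converting a pykan spline network fitted to tahini spectra can give excellent or useless formulas on identical reruns, although the network's score holds steady. Anyone converting should therefore repeat within and across seeds, keep every formula, and select by validation accuracy and fidelity to the network.

Here, however, the equation is already saved and validated, and the jars come from the material it was validated on. Nothing will be converted next week. The spreadsheet performs fixed arithmetic, so a given spectrum will always return the same oil content. Retraining would only create other equations, whose quality would have no bearing on this one.

He can follow the normal routine.

1. Confirm that the spreadsheet holds the validated version with its constants intact, because the validation belongs to that exact formula.

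2. Mix and scan the jars by the established procedure, with the usual background and instrument checks. Tahini separates on standing, so the portion scanned must represent the jar.

3. Apply the stored preprocessing and latent score weights without refitting them. The equation expects its inputs on the original scale.

4. Evaluate the equation once for each jar. A second calculation would give an identical number and no further information.

5. Record each jar's lot beside its result. This documents that the work stayed within the validated material, since it is on new lots or seasons that a converted equation can part from its network.

6. Report each lot's mean and the variation among its jars, citing the equation's version and its existing validation error.

The plan is approved as proposed, and he should measure the sixty jars with the equation he has.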